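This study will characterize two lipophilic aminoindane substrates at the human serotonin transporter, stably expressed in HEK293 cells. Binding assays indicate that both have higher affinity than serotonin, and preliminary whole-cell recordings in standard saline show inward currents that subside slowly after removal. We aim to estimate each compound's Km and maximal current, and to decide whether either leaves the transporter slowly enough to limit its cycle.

**Conditions.** All primary data, including serotonin references, will be collected at external pH 5.5. At pH 7.4, neutral amine enters cells, depresses currents from inside and leaks back during washout. Acidification lowers the neutral fraction, 1/(1 + 10^(pKa − pH)), roughly 80-fold.

The bath will contain (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. The pipette, at pH 7.2, will contain 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES. We will verify that serotonin's Km stays near 1 µM.

**Amplitudes.** Responses to 5-second applications at −60 mV will be normalized to 10 µM serotonin within each cell and fitted with I = Imax·C/(Km + C). A downturn at high concentrations will flag continuing accumulation.

**Primary endpoint.** Our conclusion will rest on decay in blocker, because back-diffusion can slow a buffer washout even at pH 5.5. Each substrate, serotonin included, will be applied at five to ten times Km and replaced directly, within 100 ms, by 100 µM cocaine at pH 5.5. Cocaine traps transporters as they face outward again. These decays and paired buffer washouts will be fitted with single exponentials.

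**Interpretation.** Slowness abolished by cocaine will be attributed to rebinding, which may account for the full difference from serotonin. Slowness that persists will support slow release or a slow conformational step. A rate matching serotonin's, around 3 s⁻¹, will show only that release keeps up with potassium-dependent return. Neither tight binding nor slow peak recovery with high internal sodium and no potassium will count as confirmation, since neither measures forward cycling. Every rate will be reported with its ionic conditions.

**Checks.** Support for this method comes from few compounds, and other laboratories report mixed outcomes. We will therefore repeat the decays with tenfold more substrate, treating modest further slowing as probable residual permeation.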